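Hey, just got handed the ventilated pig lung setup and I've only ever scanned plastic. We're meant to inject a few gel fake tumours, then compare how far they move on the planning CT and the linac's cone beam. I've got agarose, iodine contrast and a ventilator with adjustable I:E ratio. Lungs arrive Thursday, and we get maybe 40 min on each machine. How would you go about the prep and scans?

I'd rehearse beforehand and keep the lungs and ventilator settings identical between machines.

- Tie in a cuffed tube, check for leaks and recruit at about 30 cmH2O. Order spare lungs, since abattoir cuts are common.
- Use 2% agarose with about 5 mg iodine/mL. Inject 1 to 2 mL at about 42°C per site into inflated lower lobes, allowing 15 minutes to set. Scan promptly, because iodine diffuses.
- Start at 12 breaths/min, I:E 1:2 and PEEP 5 cmH2O, adjusting volume for roughly 10 mm motion.
- On each machine, take inhale and exhale holds as references, then 4DCT or three CBCTs. Fast CBCT sees inhale only briefly, so a gel travelling further than its own diameter may show up only at exhale. That limit is uncertain in tissue, so include a scan of about 60 s and try 1:1.

Keep the lungs moist, clamp the tube for transfer and arrange a 4DCT breathing signal beforehand.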